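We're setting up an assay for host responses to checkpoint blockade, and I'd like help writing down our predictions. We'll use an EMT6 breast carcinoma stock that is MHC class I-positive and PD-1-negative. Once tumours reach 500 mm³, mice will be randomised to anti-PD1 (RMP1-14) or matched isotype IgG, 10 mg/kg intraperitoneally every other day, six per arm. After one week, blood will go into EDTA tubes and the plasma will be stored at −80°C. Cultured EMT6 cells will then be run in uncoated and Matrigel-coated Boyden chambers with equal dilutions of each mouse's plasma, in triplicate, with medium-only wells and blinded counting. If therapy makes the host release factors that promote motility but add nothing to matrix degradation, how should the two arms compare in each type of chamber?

Let's draw the two chambers. In the uncoated one, a cell has to crawl through a pore. In the coated one, it has to get through Matrigel and then crawl through a pore. Motility contributes to both counts, and EMT6 cells bring their own capacity to cross matrix, so invasion can rise without any extra degradation.

Could something other than host factors separate our arms? With this dosing, the plasma will contain plenty of injected antibody. To mislead us, though, RMP1-14 would have to stimulate the cells in a way the matched isotype doesn't. Our cells lack PD-1, the chambers contain no T cells for it to act on, and nonspecific IgG effects should be shared by both arms. Carryover is real, but it has no likely route to a difference. Adding the antibody to control plasma would confirm that cheaply.

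We also carry over EDTA, which binds the cations that integrins and metalloproteinases need. Undiluted plasma holds roughly 5 mM, so a few percent plasma leaves most of the medium's calcium and magnesium available, whereas a high fraction could suppress movement in both arms. With reasonable dilution and equally filled tubes, it shouldn't alter the comparison.

So we predict more cells crossing with anti-PD1 plasma than with isotype plasma in both the uncoated and the Matrigel-coated chambers. Absolute counts will generally be lower through Matrigel, but the fold increase should be broadly similar, or somewhat smaller if matrix penetration is the limiting step. The invasion-to-migration ratio, calculated for each mouse, should therefore stay about the same and should not rise appreciably. A higher Matrigel count alone would not show increased matrix degradation. For that, we would look for invasion rising disproportionately to migration, backed by a direct protease assay.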